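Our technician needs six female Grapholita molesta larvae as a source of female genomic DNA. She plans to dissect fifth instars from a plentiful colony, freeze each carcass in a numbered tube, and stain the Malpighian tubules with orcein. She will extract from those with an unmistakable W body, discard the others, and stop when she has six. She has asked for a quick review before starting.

The dark body forms from the many W copies in a female's polyploid nuclei. Males have no W, so an unmistakable body identifies a female.

Trouble with late larvae comes from interpreting the negatives. In fifth-instar G. molesta the body is relatively small, a milder version of the pattern in Lobesia botrana, where some female nuclei show none. If she were estimating a sex ratio or assembling a male DNA pool, an overlooked female would matter, and she would want third instars or a check against the gonads.

Here, every negative or doubtful larva is discarded without being assigned a sex. Missing a female costs one more dissection and has no effect on the DNA in the tubes she keeps. The colony can spare the animals, and fifth instars provide more tissue than younger ones. There is no need to change stage or run a validation series.

The plan is approved as written. She should match each slide to its tube number and extract from the first six clear positives.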